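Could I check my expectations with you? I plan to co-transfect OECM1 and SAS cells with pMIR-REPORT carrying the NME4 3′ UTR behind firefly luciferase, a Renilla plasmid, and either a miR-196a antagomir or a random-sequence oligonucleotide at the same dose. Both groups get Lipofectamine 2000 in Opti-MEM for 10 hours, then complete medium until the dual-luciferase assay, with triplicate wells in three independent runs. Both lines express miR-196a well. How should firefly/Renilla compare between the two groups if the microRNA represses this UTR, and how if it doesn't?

If miR-196a represses this UTR, blocking it should release firefly expression, so I first wonder whether anything runs out. A well-expressed microRNA has roughly thousands of copies per cell, while transfection at tens of nanomolar supplies millions of oligonucleotides or more per cell. Even inefficient delivery should be enough, and a stabilised antagomir should outlast a 24 to 48 hour assay. Firefly turns over within hours, so its level has time to adjust. Very abundant reporter RNA could swamp the microRNA, but at modest plasmid doses I would expect that only to narrow the difference.

Could the antagomir change the signal regardless of the insert? Both groups receive the same backbone, lipid and oligonucleotide dose, and Renilla absorbs most general changes in expression. An artefact would need to shift one reporter selectively by tens of percent, which I have no particular reason to expect with matched oligonucleotide chemistry. A seed-site mutant would later establish direct binding.

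If miR-196a represses the UTR, I expect higher firefly/Renilla with the antagomir in both lines, roughly 1.3 to 2 times the random-sequence control. If it doesn't, the ratios should be about equal.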